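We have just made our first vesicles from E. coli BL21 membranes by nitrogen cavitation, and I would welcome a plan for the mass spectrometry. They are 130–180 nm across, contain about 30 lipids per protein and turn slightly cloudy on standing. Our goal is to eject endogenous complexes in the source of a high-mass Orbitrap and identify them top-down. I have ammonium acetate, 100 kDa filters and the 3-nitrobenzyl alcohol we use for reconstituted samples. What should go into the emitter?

Thirty lipids per protein, together with that cloudiness, points to crowded vesicles that are starting to aggregate. Leave the nitrobenzyl alcohol for lipid-rich reconstitutions. Your complexes have little lipid to lose, and your harder task is sustaining the spray for about 2,000 microscans per fragment spectrum. Add plain glycerol, which stabilizes membranes and should supercharge enough to eject them.

1. Filter-clean fresh vesicles and make them up in 500 mM ammonium acetate and 5% (v/v) glycerol, at around 300 μg/mL total protein. Do not exchange the glycerol away afterward.
2. Apply 1.2–1.5 kV through a platinum wire in uncoated 4–5 μm emitters, consistently positioned.
3. Survey near −160 V desolvation and 300 °C, with the collision cell at about 5 V.
4. Repeat without glycerol, comparing the number of resolved complexes and the signal duration. Use those measures for any adjustment, since 5% is not an established optimum.
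5. Identify isolated complexes by electron capture plus collisional activation. Eject subunits separately, verifying mass and charge balance and the expected cofactors.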